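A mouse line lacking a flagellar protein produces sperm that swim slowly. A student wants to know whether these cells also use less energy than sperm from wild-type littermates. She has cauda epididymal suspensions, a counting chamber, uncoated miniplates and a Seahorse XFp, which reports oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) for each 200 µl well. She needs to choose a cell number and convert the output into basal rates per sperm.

Loading one million sperm and dividing by one million would give a weak signal and a per-cell rate about 100 times too small. Both errors follow from how the reading is made.

The lowered probe isolates 2 µl. If N sperm are spread through 200 µl, the number enclosed is n = N × 2/200. If each contributes a rate r, the instrument reports R = r × n. For a concentration of c sperm per µl, it follows that:

r = R / (c × 2 µl).

One million sperm make n only 10,000. Eight million make it 80,000, enough to measure without attachment. Oxygen does not run down over successive readings at this density, because mixing restores it each time the probe lifts.

1. Using wide-bore tips, prepare 100 × 10⁶ sperm/ml, finishing any bicarbonate-dependent capacitation first.
2. Put 80 µl into six uncoated wells, reserving two blanks. Spin at 1,300 × g for one minute in each plate orientation.
3. Remove the supernatant and resuspend in 200 µl of modified Tyrode's medium (pH 7.4, 37°C, with NaCl replacing HEPES and bicarbonate). Fill the blanks.
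4. Equilibrate for 12 minutes, then repeat cycles of two minutes mixing, one waiting and three measuring. Discard two cycles and average the next four.
5. Check for full oxygen rebound and steady untreated rates. Poor rebound calls for longer mixing or fewer sperm.
6. Obtain basal R by subtracting the OCR left after rotenone plus antimycin A (1 µM each), or the ECAR left after 50 mM 2-deoxyglucose. Respiratory CO₂ also contributes to ECAR.
7. Mix each well, count 10 µl to find c, and calculate r.

The derivation assumes even dispersion. Inspect both genotypes for settling, which would inflate r. The load comes from one strain and is not a proven optimum, so pilot it in this line.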